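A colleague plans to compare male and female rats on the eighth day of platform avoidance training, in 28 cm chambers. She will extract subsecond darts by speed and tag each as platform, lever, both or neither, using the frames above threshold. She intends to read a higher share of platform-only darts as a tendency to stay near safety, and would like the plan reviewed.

The tags show where rats move quickly, but staying near safety is a claim about where they were before and afterwards. In this task, including one more second on either side can make a large group difference in single-goal darts undetectable while others emerge. She should keep her tags, then tag every dart again from 1 s before onset to 1 s after offset, and compare the sexes under each. Neither version is automatically truer. Approve the plan once it commits to presenting both and identifying the conclusions that differ.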